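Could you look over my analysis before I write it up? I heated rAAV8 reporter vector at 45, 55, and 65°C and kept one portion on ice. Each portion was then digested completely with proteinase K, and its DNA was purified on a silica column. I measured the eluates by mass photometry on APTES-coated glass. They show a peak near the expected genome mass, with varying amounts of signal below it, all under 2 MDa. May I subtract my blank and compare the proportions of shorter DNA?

Yes, that is a suitable analysis. Signals in this range become suspect when intact capsids keep landing on bare glass and coming off again. They then carry a background that a blank misses and that changes as heating makes them stick. Your digestion and purification removed the capsids before measurement, so that source is absent from every tube.

Calibrate with nucleic acid standards of the appropriate strandedness on the same coated surface, since a protein calibration will not give accurate DNA masses. Use buffer taken through the extraction as your blank. Record all samples for the same duration, at dilutions that keep individual landings well separated.

Next, fix one window around the full-length genome and another from your reliable detection limit to the lower edge of that peak. Subtract the blank in each, and calculate shorter/(shorter + full-length). Keep handling identical, because complementary AAV strands can anneal and move to a higher apparent mass.

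Compare replicate extractions with the portion kept on ice, and report the result as the proportion of shorter molecules among the recovered DNA in those windows.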